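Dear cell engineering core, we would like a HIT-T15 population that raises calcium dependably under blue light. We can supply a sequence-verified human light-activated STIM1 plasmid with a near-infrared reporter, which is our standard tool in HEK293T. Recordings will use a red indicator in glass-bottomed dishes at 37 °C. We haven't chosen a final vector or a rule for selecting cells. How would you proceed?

A faulty construct is normally the first worry, but yours is verified and already in routine use.

You are, however, transferring only the upstream part of a mechanism and leaving a new host to complete it. Hosts can differ in how much of the downstream part they offer, so an expression level that is comfortable in one may be excessive in the next. Your fragment depends on Orai, and our default of collecting the brightest cells would probably hand you a population that made the tool look broken.

HIT-T15 cells respond less at high actuator expression, whereas HEK293T cells nearly all respond. The likely reason is an imbalance with the channel, and providing both proteins makes responses largely insensitive to expression level.

We suggest placing your actuator and human Orai1 on one transcript and testing it beside the original at a modest DNA dose. For each, record an unstimulated baseline and measure (F − F0)/F0 near 100 seconds across all reporter-positive cells, nonresponders included. Plot response and resting calcium against brightness. The paired construct should restore responses at the bright end. Once that is confirmed, we will sort the range that combines a quiet baseline with a dependable rise.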